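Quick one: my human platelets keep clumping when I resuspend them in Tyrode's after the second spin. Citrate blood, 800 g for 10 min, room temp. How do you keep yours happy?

They're most likely activating during the spins, because citrate alone doesn't protect them well once pelleted. Acidifying and adding an inhibitor usually fixes it.

1. Make platelet-rich plasma at 150 to 200 g for 15 to 20 minutes with the brake off, then add one tenth volume of ACD.
2. Add 1 µM PGE1 or 0.5 µM prostacyclin before each pelleting spin. Prostacyclin decays within minutes at neutral pH, so keep the stock cold and alkaline and add it at the last moment. Your 800 g is fine with this protection.
3. Remove all the plasma you can, then wash in calcium-free Tyrode's at pH 6.5 with glucose, 0.35% BSA and about 0.02 U/ml apyrase. Calcium plus leftover plasma generates thrombin, so check your recipe first if you see strands or gel.
4. Resuspend promptly in warm Tyrode's at pH 7.4 using a wide-bore tip, without bubbles, at around 200,000 to 300,000 per µl.
5. Rest them for 30 to 60 minutes at 37°C to recover responsiveness, and add calcium just before use.

A good preparation swirls silkily against the light. If the platelet-rich plasma already contains clumps, look to the draw: use a 21 gauge or wider needle, discard the first few ml, and never chill the blood.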